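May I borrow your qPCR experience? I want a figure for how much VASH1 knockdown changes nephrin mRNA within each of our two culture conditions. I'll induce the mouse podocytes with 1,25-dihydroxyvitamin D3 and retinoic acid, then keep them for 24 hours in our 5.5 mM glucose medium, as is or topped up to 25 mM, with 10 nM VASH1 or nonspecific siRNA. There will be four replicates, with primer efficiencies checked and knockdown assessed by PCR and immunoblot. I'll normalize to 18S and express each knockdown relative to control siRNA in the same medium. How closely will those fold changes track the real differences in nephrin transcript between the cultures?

Each fold change compares nephrin per unit of 18S between two cultures in the same medium, so I'm looking for anything that would distort one side of that ratio. The extra glucose adds about 19.5 mOsm per litre, roughly 6–7%, and could affect nephrin expression. But the knockdown and its control both get it. Even if osmolarity altered the response to knockdown, that would be a real transcript difference, which the PCR would report. You'd only need a mannitol control to attribute an effect specifically to glucose, and you aren't asking that.

Induction and transfection are likewise shared. Your efficiency checks cover the main source of systematic error in converting cycles to fold changes, and 18S is a reasonable reference over 24 hours, with the cDNA diluted to keep it in range. Incomplete knockdown affects how large the real difference is, but not how accurately you measure it.

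That leaves ordinary scatter. As a rough guide, if normalized Ct values have a standard deviation of 0.2–0.3 cycles, four replicates per group give a standard error of about 10–15% on the ratio. A twofold change should be clear, whereas a 15% change would be hard to resolve. I'd calculate confidence intervals on the ΔCt scale and then convert them.

So your fold changes should track the real nephrin mRNA differences closely in each medium, within that scatter, with no reason to expect systematic inflation or compression.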